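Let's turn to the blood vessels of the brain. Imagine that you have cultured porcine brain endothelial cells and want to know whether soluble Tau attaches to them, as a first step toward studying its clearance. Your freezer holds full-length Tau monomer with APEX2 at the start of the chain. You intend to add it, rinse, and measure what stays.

If nothing stays, you might wrongly announce that endothelium ignores Tau. A bulky enzyme on the N-terminus can stop Tau binding although its heparin-binding repeats are all there. We think it hides another binding region. So put your enzyme on the C-terminus, and test both arrangements on cells at matching concentrations around 200 nanomolar. Subtract what free enzyme leaves behind, and keep the fusion whose remainder grows with dose. We know this effect from just one tag and one cell line, which is why you run the comparison yourself.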